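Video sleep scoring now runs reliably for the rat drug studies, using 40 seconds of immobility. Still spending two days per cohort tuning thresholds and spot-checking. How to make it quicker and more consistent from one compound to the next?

Stop tuning per cohort and lock one set of settings. Retuning costs time and can absorb real drug effects, especially if it's done on treated animals.

1. Fix camera position, exposure, gain, frame rate, infrared lighting and bedding, since image changes are the usual reason thresholds drift.
2. Build a reference set from clips you've already checked, covering light, dark, vehicle and several compounds. Choose the motion threshold once, keep the 40 seconds, and test on cohorts you didn't tune on.
3. If cages still differ, scale the threshold automatically to each camera's noise, using a few minutes of empty-cage video.
4. Script flags for dropped frames, lost tracking and baselines outside your historical range. Review those plus about 40 random one-minute clips per cohort, blind to treatment.
5. Set a pass mark in advance, such as 90% agreement with manual scoring. When a cohort fails, check the rig before touching the settings.

Rerun two or three old cohorts this way first. If the drug effects hold, switch over, and checking should take an hour or two.

No threshold can separate sleep from motionless wakefulness, so sedating or cataleptic compounds can look like hypnotics even on manual review. Confirm each new drug class, and any lead you advance, with simultaneous EEG/EMG in four to six rats.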